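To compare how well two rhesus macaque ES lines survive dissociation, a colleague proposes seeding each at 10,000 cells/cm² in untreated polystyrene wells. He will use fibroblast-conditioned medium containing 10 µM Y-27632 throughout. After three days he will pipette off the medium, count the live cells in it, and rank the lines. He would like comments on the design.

A low count could be mistaken for death when the survivors are stuck to the well. Under these conditions, human H1 ES cells attach to untreated plastic and self-renew, mostly separately. Whether macaque cells do so needs testing. He should seed untreated and Matrigel-coated wells, both with inhibitor, count attached cells on days 1 and 3, and score separation and Oct3/4. If cells attach to the plastic, he should release them with trypsin-EDTA and add them to the live floating count before ranking the lines.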